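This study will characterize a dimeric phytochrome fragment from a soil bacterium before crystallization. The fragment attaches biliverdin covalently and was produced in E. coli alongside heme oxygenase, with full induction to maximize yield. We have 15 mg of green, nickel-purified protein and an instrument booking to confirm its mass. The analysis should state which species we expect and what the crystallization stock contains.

The usual approach assigns the published stoichiometry to any well-colored sample, but loading can change with expression level, probably because strong induction outpaces biliverdin supply. We will therefore be prepared for mostly empty (apo) chains, with a minority of loaded (holo) chains about 583 Da heavier. We will calculate occupancy as holo/(apo + holo) from deconvoluted, denaturing LC-MS intensities, assuming similar ionization. If it is low, we will express with tenfold less inducer, incubate that protein with tenfold excess biliverdin, repurify and remeasure. These expectations rest on smURFP alone, so our fragment needs its own titration.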